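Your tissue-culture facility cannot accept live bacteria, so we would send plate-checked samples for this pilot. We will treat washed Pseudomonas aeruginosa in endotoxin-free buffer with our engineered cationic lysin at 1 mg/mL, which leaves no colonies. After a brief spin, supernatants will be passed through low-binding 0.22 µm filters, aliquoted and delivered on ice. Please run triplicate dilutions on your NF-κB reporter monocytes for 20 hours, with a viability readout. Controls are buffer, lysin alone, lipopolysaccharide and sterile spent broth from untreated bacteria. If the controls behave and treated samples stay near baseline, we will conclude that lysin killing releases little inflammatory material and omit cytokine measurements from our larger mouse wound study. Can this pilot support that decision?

The decision requires the delivered samples to represent the inflammatory material that a treated wound would contain.

The controls establish that the monocytes respond to lipopolysaccharide and shed bacterial products, and whether buffer or lysin stimulates them. The viability readout excludes silence caused by cell death. None of these follows material through the preparation of treated samples.

Spinning and filtering suit secreted, soluble products, which stay in the liquid and pass through 0.22 µm pores. Loss of colonies, however, does not mean that bacteria have dissolved. Lysin killing may leave dead cells and large envelope fragments carrying most of the lipopolysaccharide and lipoprotein. A cationic protein at 1 mg/mL may also aggregate these anionic materials. The spin and filter would then remove them, since a low-binding membrane limits adsorption but still retains particles by size. In a wound, that debris would remain available to phagocytes.

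Lysin in the filtrate could also bind soluble lipopolysaccharide and mask its activity, an effect that might not survive dilution and proteolysis in tissue. Testing lysin and lipopolysaccharide separately cannot reveal this, and the spent broth never encounters lysin.

Every control could therefore behave, with treated samples near baseline, even if killing leaves abundant inflammatory material. Such a result would show only that the filtrate has little NF-κB-stimulating activity.

The pilot as designed cannot justify omitting cytokines, so they should stay in the mouse study. To make the pilot informative, it should compare the filtrate with the whole, unspun killed suspension, confirmed sterile by plating with residual lysin neutralized, and include lipopolysaccharide mixed with lysin to test for masking.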